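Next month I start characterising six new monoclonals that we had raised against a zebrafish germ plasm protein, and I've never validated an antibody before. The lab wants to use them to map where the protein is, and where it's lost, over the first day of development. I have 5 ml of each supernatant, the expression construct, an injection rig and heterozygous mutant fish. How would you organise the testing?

I'd screen all six on overexpressed protein, test the survivors on endogenous protein, and then establish specificity genetically. Start raising a heterozygous incross now, because germ plasm is maternally supplied: homozygous embryos from heterozygous mothers will probably still stain. Your proper negative is embryos from homozygous mothers, at least three months away.

Aliquot the supernatants, keeping working stocks at 4°C with 0.02% azide and freezing the rest. For the first screen, inject about 100 pg of mRNA encoding tagged protein into one cell at the eight-cell stage and fix at around five hours. Good clones will match the mosaic tag pattern. Try each neat, 1:5 and 1:25, using 100 µl per tube.

Next, stain wild types at four cells and 24 hours, looking for signal at the cleavage furrow ends and in germ cells, respectively. Fix in 4% PFA for two hours at room temperature, dechorionate, permeabilise in 0.5% Triton and incubate overnight at 4°C. Include rabbit anti-Vasa and a no-primary control, and try methanol or heat retrieval before rejecting a clone. A western helps, but failure there doesn't rule out good staining.

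Take the best two or three to the mutants, checking that the allele removes the immunogen region. If homozygous females are unobtainable or infertile, try juvenile mutant gonads, provided they retain germ cells. A translation-blocking morpholino only tests newly made protein.

Since you want to map loss, you also need to show that a blank means absence. Dense granules can exclude antibodies, and binding partners or modifications can hide epitopes, so a clone could stain diffuse protein yet miss granules, even where anti-Vasa works. Express a low-dose fluorescent fusion that retains the immunogen region, and stain with each clone and a far-red secondary at the stages where signal disappears. If a clone misses visibly fluorescent granules, its blanks there are uninformative, so change the fixation or clone and retest. If the fusion never enters the granules, the clone remains untested there. Use truncations of your construct to find two clones recognising different regions, then confirm each disappearance with both and, if sensitive enough, staged westerns. Stain an early positive embryo in every tube.

Request more of the winners early, so that the whole time course uses one batch.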